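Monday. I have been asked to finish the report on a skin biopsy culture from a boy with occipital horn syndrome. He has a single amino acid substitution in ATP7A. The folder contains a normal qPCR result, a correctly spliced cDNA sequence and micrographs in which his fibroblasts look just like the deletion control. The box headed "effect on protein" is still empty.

I cannot put "absent" on this evidence. Staining picks up native ATP7A mainly where it is crowded into the trans-Golgi network, and even healthy cells fade when copper scatters it. Given his normal RNA, I suspect failed Golgi localisation ahead of degradation, although the precedent is slim. I will run a Western blot of his cells between healthy and deleted controls. A band of normal strength means that the protein is there but dispersed. Only a reduced band would send me after instability. Until then, the box says "unresolved".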